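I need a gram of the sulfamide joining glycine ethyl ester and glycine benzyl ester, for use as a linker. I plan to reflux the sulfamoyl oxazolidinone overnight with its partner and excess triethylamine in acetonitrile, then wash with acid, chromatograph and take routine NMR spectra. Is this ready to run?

Best answer: Long heating of reactive partners raises the question of whether the procedure will create extra species that get misidentified. PCR can do that, pairing strands from two splice variants into hybrids that look like further transcripts.

The corresponding trouble in your reaction is a diastereomer mixture, with doubled NMR signals, which aspartate and glutamate esters can give under these conditions. Base probably removes and restores a hydrogen at each stereocentre. For those compounds, people do better to make the sulfamoyl chloride without base and couple it briefly from the cold.

That problem requires a stereocentre, however, and glycine's α-carbon carries two hydrogens. Removing one and putting it back returns the identical molecule, and neither ester group is chiral. There are no diastereomers for you to make. Go ahead with the overnight reflux, and purify and characterize the product as planned.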